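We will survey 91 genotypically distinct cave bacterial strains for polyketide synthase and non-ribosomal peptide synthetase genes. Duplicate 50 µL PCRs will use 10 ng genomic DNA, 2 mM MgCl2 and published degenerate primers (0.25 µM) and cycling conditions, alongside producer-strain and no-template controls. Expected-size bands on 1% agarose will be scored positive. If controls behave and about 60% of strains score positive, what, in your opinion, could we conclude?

Let's imagine we report that about 55 of the 91 strains carry these genes, and sequencing later contradicts us. Where did we go wrong? The producer strain showed that the primers can amplify a real target, and the blank showed that the reagents were clean. Neither tested what those primers do in an unfamiliar genome lacking the target, and duplicates would repeat the same mispriming.

So we arrive at scoring the band. Degenerate primers are mixtures aimed at short conserved motifs, and we are offering them millions of bases per strain. Adenylation domains have relatives among acyl-CoA ligases, ketosynthases have relatives in fatty acid synthesis, and unrelated loci can also prime, especially in GC-rich DNA. On 1% agarose, products differing by several tens of bases look alike. A couple of false bands would hardly matter, but ten to twenty would lower 60% to roughly 40–50%. That is quite plausible across diverse isolates. The total sounds biologically reasonable, but that cannot validate individual calls.

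We also miss genes whose primer sites have diverged, so we cannot treat 60% as either a floor or a ceiling.

We could conclude only that about 60% of strains give candidate amplicons with these primers, and I would expect an appreciable share to be off-target. Before calling strains positive, we should sequence the bands, cloning mixed products, and confirm ketosynthase or adenylation domains by translated searches and phylogenetic placement. Genome sequencing of some positives and negatives would check for missed genes and intact clusters. Even confirmed fragments would show biosynthetic potential only, with production requiring chemical evidence.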